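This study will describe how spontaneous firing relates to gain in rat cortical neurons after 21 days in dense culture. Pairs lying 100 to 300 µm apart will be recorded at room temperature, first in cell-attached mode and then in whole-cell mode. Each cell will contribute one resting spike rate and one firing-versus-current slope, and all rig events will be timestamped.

A pipette's approach and seal mechanically evoke a spreading calcium signal, after which responding neighbors remain more excitable for several minutes. Early sampling could therefore raise both outcomes and create a spurious correlation.

Data will be eligible from 10 minutes after the pair's final seal, with any subsequent approach restarting that interval. This rule also covers cell-attached rates, although for the sealed cell itself it is precautionary. Stable input resistance and bath solution in the pipette will earn no exemption, because the effect occurs with both.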